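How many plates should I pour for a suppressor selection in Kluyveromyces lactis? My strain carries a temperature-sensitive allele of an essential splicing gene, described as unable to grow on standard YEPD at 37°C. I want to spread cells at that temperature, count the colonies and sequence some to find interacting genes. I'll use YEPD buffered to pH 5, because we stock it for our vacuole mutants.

Pour a few test plates first, because the description of your strain applies to a different medium. In Saccharomyces cerevisiae, buffering rich medium to pH 5 lets glc7-12 and rsp5-1 grow at 37°C, although both genes are essential. A splicing mutant in K. lactis won't necessarily do likewise, but if it does, you could get a lawn or spend your sequencing budget on colonies with no suppressor mutation. You can choose the right plates without settling how the rescue works.

Grow the mutant and its wild-type parent at 25°C. Spot ten-fold dilutions of both on unbuffered YEPD and on your actual pH 5 stock, then incubate one set at 25°C and another at 37°C. Wait at least three days, or as long as you intend to run the selection if that is longer. Mutant growth across the spots at 37°C only on buffered agar means that the medium is suppressing the defect. Even weak growth would complicate colony picking.

Scale up on whichever medium stops the mutant cleanly while the parent grows, and choose unbuffered YEPD if both do.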